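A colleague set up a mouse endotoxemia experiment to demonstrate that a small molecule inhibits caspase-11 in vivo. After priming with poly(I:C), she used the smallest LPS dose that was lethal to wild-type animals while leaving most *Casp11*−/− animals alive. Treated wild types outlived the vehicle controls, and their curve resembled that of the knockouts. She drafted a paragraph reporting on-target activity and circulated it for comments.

The conclusion goes further than the design allows, because a pure TLR4 antagonist could produce the same figure. Poly(I:C) supplies caspase-11 without help from TLR4, yet the receptor can remain essential for death after a moderate challenge. Choosing a dose that most caspase-11 knockouts survive risks landing in exactly that range.

The essential revision is to let *Tlr4*−/− mice determine the dose. Give them, alongside wild-type and *Casp11*−/− mice, 10 mg/kg poly(I:C) intraperitoneally. After seven hours, inject ultrapure *E. coli* O111:B4 LPS by that route at doses bracketing 25 mg/kg. Use PBS, since insulin-containing Opti-MEM makes tiny doses lethal through a hypoglycemic shock dependent on TLR4 and complement. Adopt the lowest dose at which the TLR4 knockouts consistently meet humane endpoints, and verify that the caspase-11 knockouts keep an advantage. Resist lowering it for a cleaner figure. If the two requirements never coincide, survival cannot isolate caspase-11 in this colony.

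Continue observation past 48 hours, because TLR4-deficient animals may take twice the day or so that wild types do.

Expect modest rescue, with perhaps one caspase-11 knockout in four surviving. Concurrent knockouts set the ceiling for a selective drug. Distinguishing 25% survival from none at 80% power requires about 25–30 animals per arm, so plan a log-rank analysis using the pilot's event times, and collect body temperatures.

Then compare drug with vehicle in wild-type and *Tlr4*−/− mice, including an inactive analog if one exists. Benefit in the latter is decisive for excluding TLR4 blockade alone, as the receptor still accelerates death at high doses. Add enzyme or binding data, because downstream targets such as gasdermin D remain possible.

Support for 25 mg/kg is limited, so trust the local pilot with the actual LPS lot. The resulting model is only partly caspase-11 dependent, and its dose does not transfer to unprimed mice, LPS priming or infection.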